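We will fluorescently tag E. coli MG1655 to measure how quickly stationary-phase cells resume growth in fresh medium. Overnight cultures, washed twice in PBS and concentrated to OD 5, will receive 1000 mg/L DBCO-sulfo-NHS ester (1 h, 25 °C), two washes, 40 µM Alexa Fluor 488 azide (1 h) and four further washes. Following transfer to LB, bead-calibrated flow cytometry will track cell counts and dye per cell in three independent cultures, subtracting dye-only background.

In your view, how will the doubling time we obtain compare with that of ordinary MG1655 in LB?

Your two readouts respond to different things. Bead-calibrated counts measure particles per volume, while fluorescence measures dye attached to material made before the transfer. New envelope is unlabelled, so the average dye per cell should roughly halve with each doubling of the population.

The main concern is that acylating amines could injure the cells. You are using roughly 2 mM reagent, but its sulfonate limits passage across the inner membrane, and the ester is consumed by reaction and hydrolysis. It has only one amine-reactive group, so it will not crosslink proteins to each other, and the organic azide does not poison respiration as sodium azide does. To change the exponential doubling time, damage would have to persist while the modified material is diluted eightfold in three generations, which is unlikely. A slightly longer lag after labelling and hours in PBS is more plausible.

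Could the signal mimic or hide growth? If the cells did not grow at all, counts would stay flat and cells would remain bright. Dye shedding would lower fluorescence without raising counts, and dead or dormant cells would persist as a bright subpopulation while the others dimmed. Your paired measurements distinguish these cases, and covalent attachment plus washing should keep shedding small relative to growth. After several divisions the dye will approach autofluorescence and be unevenly inherited, so use counts for the later points.

I expect essentially the ordinary MG1655 doubling time, roughly 20 to 30 minutes in well-aerated LB at 37 °C, with dye per cell halving on a similar timescale. Fit the exponential portion and report the lag separately, since stationary-phase cells enlarge before their first division and including that interval would make growth look slower.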